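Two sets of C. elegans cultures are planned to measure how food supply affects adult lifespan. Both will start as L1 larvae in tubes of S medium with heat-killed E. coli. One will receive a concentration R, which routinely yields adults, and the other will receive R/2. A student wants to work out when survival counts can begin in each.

Counts require adults, and larvae mature only above some food concentration T. Dilution by a factor d therefore requires R/d ≥ T, or d ≤ R/T. Success at R proves only that R/T ≥ 1.

For live bacteria, R/T can be around 30. Heating probably destroys nutrients, raising T, and limited evidence suggests that R/T can fall below 2. Larvae at R/2 would then arrest as dauers.

Adults cannot enter dauer, so rear everyone at R, wash, and dilute in adulthood. Start earlier only if a week's pilot at R/2 shows nearly all maturing.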